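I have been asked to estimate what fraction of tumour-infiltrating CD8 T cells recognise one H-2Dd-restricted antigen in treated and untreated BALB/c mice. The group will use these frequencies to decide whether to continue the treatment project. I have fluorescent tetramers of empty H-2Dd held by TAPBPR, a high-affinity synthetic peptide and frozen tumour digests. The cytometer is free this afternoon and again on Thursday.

I must load overnight at 4 °C, using a tenfold molar excess of peptide over MHC monomer, so Thursday it is. Even strong binders enter chaperoned H-2Dd slowly. An hour would leave TAPBPR attached however thoroughly I washed, and half-maximal staining would take two to three times more reagent. I could miss dim cells and underestimate the frequencies. After biotin blocking and washing, I will run SDS-PAGE beside a no-peptide control. The digests stay frozen until the TAPBPR band at 45–50 kDa has gone, with further loading if needed.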